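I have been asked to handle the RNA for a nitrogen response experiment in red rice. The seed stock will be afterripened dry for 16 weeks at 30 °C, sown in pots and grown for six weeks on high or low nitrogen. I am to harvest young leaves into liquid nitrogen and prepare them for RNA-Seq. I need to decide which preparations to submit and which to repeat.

That storage treatment catches my eye because, in some red rice at least, it leaves imbibed seeds about two RNA Integrity Number (RIN) units below dormant ones, despite full germination. A standard cutoff can then exclude a whole group.

My RNA, however, will come from fresh leaves, which undergo neither dry storage nor imbibition, and both treatments share one seed stock. A low score would send me looking for thawing, RNase contamination or a poor extraction. I will keep our usual RIN cutoff of 8 and repeat any preparation that misses it.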